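Can six protein subunits pass for four? They can on a size-exclusion column, where elution depends on shape and dissociation as well as mass. A compact assembly of six may emerge just where four were expected, and it takes a shape-independent mass measurement to tell.

Intact DNA can similarly pass for cut DNA. With salt present, some guanine-rich strands fold tightly enough to keep pace with shorter fragments in a urea gel. Both separations respond to several properties, and one can compensate for another.

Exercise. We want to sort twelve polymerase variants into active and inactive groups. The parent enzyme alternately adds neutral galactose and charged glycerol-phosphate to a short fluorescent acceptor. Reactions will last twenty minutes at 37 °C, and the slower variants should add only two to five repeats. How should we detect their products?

Solution. Each repeat changes two properties at once, and a separation sensitive to both may register no net change. Anion exchange is tempting because charge accumulates. However, on a PA100 column galactose brings the peak forward and glycerol-phosphate holds it back, leaving five repeats almost at the starting position. Galactose masks charge much as compactness masks size, and slow variants would be called dead. Desalting and heating, which rescue the DNA gel, cannot remove an offset built into the chain.

Choose a 25% polyacrylamide gel. Use 25–50 nM enzyme, 50–250 µM acceptor and 5 mM of each donor, with no-enzyme, no-acceptor, wild-type and single-donor controls. Confirm that known short products separate from acceptor, then score acceptor-dependent ladders by fluorescence and Alcian blue with silver. Anion exchange suits only single transfers and longer chains.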